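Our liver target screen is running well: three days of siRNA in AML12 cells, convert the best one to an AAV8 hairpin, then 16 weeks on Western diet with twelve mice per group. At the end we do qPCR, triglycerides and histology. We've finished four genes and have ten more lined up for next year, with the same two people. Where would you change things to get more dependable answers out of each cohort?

I would put two independent hairpins per gene into the mice. With only one, you can't separate the gene's effect from off-target activity or hairpin toxicity, however many animals you use. Try eight mice per hairpin, running two or three genes against a shared group of twelve to sixteen controls, and require both hairpins to agree. Check those numbers against the triglyceride variation in your four finished studies. With a 30% coefficient of variation, expect to detect differences of around 40% per hairpin.

Next, validate the vectors before committing 16 weeks, because a good siRNA doesn't always make a good hairpin. Test three or four hairpins in AML12 cells, then give the best two to three mice each for three weeks. Around 1 to 2 × 10^11 genomes per mouse is a reasonable start. Choose the lowest dose giving at least 70% protein knockdown with normal ALT. If you use U6 hairpins and see toxicity, move to a microRNA scaffold under a hepatocyte promoter.

Within cohorts, titre the vectors together, randomise by weight and mix treatments within cages. Fix the fasting period, harvest time and lobe sampled, and score histology blind. Add body and liver weights, ALT at mid-study and harvest, and terminal target protein, so that you can recognise lower fat caused by illness or a negative caused by fading knockdown. A positive control such as Dgat2 knockdown is worth including once to show what your system can detect.

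If a target has a close relative, add it to that terminal blot. Sustained S100A11 knockdown in liver, for example, can lower S100A10 protein, which qPCR and three days of siRNA can miss. This may not hold for other families or models, and the evidence is mixed on whether losing S100A10 raises or lowers liver fat. If a relative falls in one of your hits, knock it down alone in your model before crediting the target.

For two people, I would run about four staggered cohorts and outsource vector production and sectioning. If that is still too much, take the best six genes forward, ranked by human evidence and lipid accumulation in fatty acid-loaded AML12 cells. Reserve room to retest any existing hits with a second hairpin, since those are the results you will build on first.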